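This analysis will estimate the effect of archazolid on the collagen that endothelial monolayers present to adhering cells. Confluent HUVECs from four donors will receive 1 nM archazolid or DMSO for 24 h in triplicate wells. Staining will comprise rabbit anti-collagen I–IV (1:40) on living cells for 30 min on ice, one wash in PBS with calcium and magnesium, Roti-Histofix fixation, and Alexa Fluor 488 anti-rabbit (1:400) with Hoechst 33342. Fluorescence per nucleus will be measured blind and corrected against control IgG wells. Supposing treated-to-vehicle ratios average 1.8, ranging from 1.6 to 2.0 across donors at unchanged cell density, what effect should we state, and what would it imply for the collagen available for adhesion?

If this result proved misleading despite clean IgG wells and unchanged cell density, the likeliest explanation would be that the antibody had specifically bound collagen that an adhering cell could not reach. Neither control would reveal that.

One route is intracellular collagen, which could accumulate when archazolid inhibits lysosomal acidification. However, your primary antibody meets living cells on ice, where membranes exclude it and endocytosis is essentially stopped. Fixation may let some secondary antibody in, but it would find little primary there. The residue after one wash would have to label internal stores during fixation almost as strongly as the full incubation labels vehicle wells, which is implausible. Widespread membrane damage could admit the primary earlier, but nothing here suggests it, and unchanged cell numbers weigh against substantial toxicity.

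The other route is access to collagen beneath the monolayer, since cells can retract without any loss of nuclei. Gaps already present at 37°C would expose collagen to adhering cells too, so they would change the mechanism while leaving your conclusion intact. To mislead you, treatment would have to open junctions only to antibody, or cause retraction only during chilling, by enough to add 80% to the signal. That is possible but not the likeliest reading, given identical handling, a short incubation and a wash containing calcium and magnesium. Your existing images should show whether the extra staining is concentrated at gaps or junctions.

I would state that archazolid increased antibody-accessible extracellular collagen signal per cell 1.8-fold, an 80% rise, with a range of 60% to 100% across four donors. This supports more collagen being available to adhering cells and predicts greater adhesion by cells carrying collagen-binding integrins. It does not identify the collagen type, distinguish deposition from reduced breakdown or greater exposure, or imply that adhesion will rise by the same factor.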